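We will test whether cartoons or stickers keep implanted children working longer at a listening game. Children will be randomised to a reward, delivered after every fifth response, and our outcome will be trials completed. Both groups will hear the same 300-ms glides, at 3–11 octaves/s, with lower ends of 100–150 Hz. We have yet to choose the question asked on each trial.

Review: These sounds vary in height as well as direction, and an extra property that moves a reading can be mistaken for the intended one. Stray nucleic acids, for example, can register as protein binding in a fluorescence assay. With "up or down?", children will probably call some steep falls "up" because they are high, despite the rove. A sensitivity study would therefore favour odd-one-out trials sharing one range.

To mislead you, however, that bias would have to enter your comparison. You count responses whether right or wrong, rewards don't depend on accuracy, and both groups hear identical sounds. Your rates also suit children whose thresholds average about 2.5 octaves/s. Use the ordinary single-sweep up/down question, and compare the numbers of trials completed.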